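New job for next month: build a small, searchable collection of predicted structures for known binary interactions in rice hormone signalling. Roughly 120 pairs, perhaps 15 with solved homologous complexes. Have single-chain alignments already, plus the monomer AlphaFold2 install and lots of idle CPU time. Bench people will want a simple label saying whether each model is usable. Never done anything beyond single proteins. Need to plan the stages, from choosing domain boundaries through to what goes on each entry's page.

Install AlphaFold-Multimer through ColabFold and find a GPU if possible, as CPU runs can take hours per model. Otherwise, use monomer weights with a 200-residue index gap. Either way, combine species-paired alignments with your unpaired ones.

Choose boundaries from single-chain pLDDT and PAE, keeping known binding motifs even when disordered. Pilot on the 15 pairs with solved homologues plus presumed non-binders to set thresholds, remembering that training overlap flatters results. Then run five models per pair.

Label entries usable, tentative or unreliable by interface PAE, interface pLDDT and agreement between models. With monomer weights, lead with Rosetta interface energy after constrained FastRelax, since wrong poses often barely touch and roughly correct ones can have middling confidence. Energy doesn't win everywhere, so check it against the pilot's known poses. Flag hormone-dependent pairs, since AlphaFold2 omits ligands, and explain that unreliable doesn't mean non-interacting.

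A searchable static site is enough. Give each page the label, scores, gene identifiers, boundaries, viewer, PAE plot, contact residues, experimental evidence, settings and download.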